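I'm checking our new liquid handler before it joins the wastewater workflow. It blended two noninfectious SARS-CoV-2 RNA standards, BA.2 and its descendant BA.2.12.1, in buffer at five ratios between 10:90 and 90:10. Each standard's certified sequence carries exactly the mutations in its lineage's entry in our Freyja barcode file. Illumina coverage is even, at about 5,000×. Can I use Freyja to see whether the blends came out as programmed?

Freyja fits one barcode per lineage, which can misallocate abundance when genomes carry extra mutations shared with a neighbor. Community samples can therefore need haplotypes fitted from a full tree before summing by lineage. Your standards match their barcodes exactly, so that mismatch is absent and Freyja is appropriate.

Align the reads, trim primers, and run freyja variants followed by freyja demix with that barcode file. Plot estimated against programmed fractions, bootstrapping for sampling uncertainty. If they disagree, examine stock concentrations, dispensing and amplification.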